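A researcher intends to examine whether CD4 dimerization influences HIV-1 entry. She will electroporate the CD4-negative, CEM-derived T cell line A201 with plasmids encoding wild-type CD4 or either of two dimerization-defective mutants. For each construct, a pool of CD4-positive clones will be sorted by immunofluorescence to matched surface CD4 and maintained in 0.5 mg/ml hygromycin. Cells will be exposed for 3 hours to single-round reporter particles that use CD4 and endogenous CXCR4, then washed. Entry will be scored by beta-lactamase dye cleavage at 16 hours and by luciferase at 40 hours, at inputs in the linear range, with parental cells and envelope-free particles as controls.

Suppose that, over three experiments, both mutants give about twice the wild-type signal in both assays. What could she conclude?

Beta-lactamase cleavage reports delivery of particle contents into the cytoplasm, while luciferase also requires reverse transcription and gene expression. An equal rise in both places the difference at entry.

Could separate selection have left unequal CXCR4? That would be a serious concern with single clones, but these pools come from one parental line and were sorted on CD4, so clonal variation tends to average out. Both mutant pools would also need to have gained a similar advantage by chance, which is unlikely.

She can conclude that, at matched surface CD4, both mutants support about twice as much entry in these cells, supporting the idea that CD4 dimerization restrains it.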